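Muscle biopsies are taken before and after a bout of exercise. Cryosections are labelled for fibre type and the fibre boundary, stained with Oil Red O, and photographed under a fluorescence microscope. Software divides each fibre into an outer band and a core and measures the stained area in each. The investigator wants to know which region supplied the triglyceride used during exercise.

Start from what the image records:

Stained area = true droplet area − missed droplets + other stained material.

Subtracting the later measurement from the earlier gives true depletion only if both errors stay constant. But a droplet that was never detected cannot be seen to disappear. Oil Red O shows roughly half as many droplets as BODIPY 493/503, possibly because background hides them, and it may also stain membrane lipids near the edge. Signal shifts outwards, and widespread depletion can look purely peripheral. Averaging more participants reduces noise while leaving these shared errors intact.

The measurement itself must therefore change. Stain fixed spare sections with BODIPY for 20 minutes in darkness, with paired biopsies on one slide, and image within a day. Using uniform thresholds, calculate 100 × stained area / region area for the core and for both 2 µm and 5 µm bands. Test the region-by-time interaction.

Evidence for BODIPY's advantage is limited, and electron microscopy offers an independent check. With neither available, report staining changes without claiming preferential peripheral use.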